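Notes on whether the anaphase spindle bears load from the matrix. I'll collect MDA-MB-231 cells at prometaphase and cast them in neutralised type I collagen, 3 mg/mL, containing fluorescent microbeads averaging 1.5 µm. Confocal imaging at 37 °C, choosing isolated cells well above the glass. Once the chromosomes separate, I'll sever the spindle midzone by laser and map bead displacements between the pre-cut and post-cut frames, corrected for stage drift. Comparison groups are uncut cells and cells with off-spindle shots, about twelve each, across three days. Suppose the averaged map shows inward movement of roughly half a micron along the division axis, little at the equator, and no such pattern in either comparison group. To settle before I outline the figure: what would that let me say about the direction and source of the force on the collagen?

I start with the sign. Releasing a load lets collagen spring back, so inward movement suggests it had been pushed outward. A released pull would send beads away from the cell.

Could the beads be moving independently of the network? Pores at 3 mg/mL are roughly one to a few microns, so most 1.5 µm beads should be caged or stuck, though some will rattle. A free bead, diffusing at roughly 0.4 µm²/s, would wander about 3 µm per axis in ten seconds and be easy to exclude. Even 0.3 µm of random rattling averages to about 0.03 µm over a hundred beads. To explain my result, slippage would have to be inward at both poles and occur only after midzone cuts, which is implausible.

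Next I compare the rates. Anaphase elongation proceeds at roughly a micron per minute, so a ten-second frame gap adds perhaps 0.1 µm per pole, outward, slightly masking recoil. Collagen recoils elastically within seconds, whereas stress relaxation and plastic deformation over the preceding minutes would reduce the stored strain. Both effects make my half micron an underestimate of the original deformation.

Could the laser itself provoke contraction or shrinkage? Off-spindle shots at matched energy and depth test that. General shrinkage should also draw in the equator, and a new active pull is unlikely in a rounded, weakly adherent mitotic cell.

I could therefore say that the anaphase cell pushes outward on the collagen along its division axis, and that the spindle midzone bears compressive load supporting at least part of that push. I would outline the figure around that recoil, with both comparison maps beside it. I could not call the spindle the sole source, since furrow contraction can also drive the poles outward, and quoting a force would require the gel's local mechanical properties.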